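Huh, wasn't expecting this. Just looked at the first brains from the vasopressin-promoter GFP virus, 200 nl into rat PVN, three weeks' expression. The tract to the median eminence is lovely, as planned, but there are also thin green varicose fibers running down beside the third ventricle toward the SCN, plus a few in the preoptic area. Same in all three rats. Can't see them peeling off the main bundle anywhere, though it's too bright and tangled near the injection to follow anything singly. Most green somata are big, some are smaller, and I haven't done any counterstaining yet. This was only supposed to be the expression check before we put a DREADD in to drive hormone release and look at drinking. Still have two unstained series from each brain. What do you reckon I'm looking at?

They may well come from the magnocellular cells you targeted. Besides the pituitary axon, these can send separate axon-like processes from the soma or proximal dendrites toward the SCN and preoptic area, so nothing need peel off the bundle. How often is uncertain, and you can't tell from that tangle. Parvocellular vasopressin neurons are the other strong candidate, since your promoter can also drive them and they would fit the smaller somata. Next is virus reaching vasopressin cells in the SCN. They project to both the PVN and preoptic area, so your fibers could be running upward. Off-target expression is also possible.

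First look for green somata in the SCN, supraoptic and accessory nuclei, and bed nucleus of the stria terminalis. Then stain one series for GFP, vasopressin-neurophysin and oxytocin-neurophysin, scoring large and small cells separately. Green SCN somata suggest spread, so try 50 to 100 nl. Many vasopressin-negative cells suggest leak, so lower the titer, bearing in mind that parvocellular cells can stain weakly without colchicine. Save the last series for follow-up.

In the next rats, give peripheral Fluoro-Gold about a week before perfusion to identify neuroendocrine cells. Green cells lacking it probably project centrally, but labeled ones may too. To check, put a second retrograde tracer in the preoptic area and look for green cells carrying both.

This matters because the DREADD could alter drinking through these fibers, independently of hormone release, even with purely magnocellular expression. Measure plasma vasopressin and include GFP-only controls given the ligand. If expression stays mixed, target the supraoptic nucleus, checking for central fibers again, or stimulate pituitary terminals optogenetically, though spikes may travel back into central branches.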